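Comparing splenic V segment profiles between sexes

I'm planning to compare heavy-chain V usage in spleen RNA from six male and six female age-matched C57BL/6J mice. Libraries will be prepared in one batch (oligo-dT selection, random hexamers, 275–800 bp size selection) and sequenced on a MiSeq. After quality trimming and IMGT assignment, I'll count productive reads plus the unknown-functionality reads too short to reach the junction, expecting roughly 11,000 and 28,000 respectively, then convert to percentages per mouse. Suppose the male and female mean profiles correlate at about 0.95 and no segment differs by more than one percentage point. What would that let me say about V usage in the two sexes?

Let's ask what separates our two groups besides sex. Strain, age and library batch are matched, and the heavy-chain locus is autosomal, so both sexes offer the same V sequences to the same priming and alignment steps. Segment-specific recovery biases should therefore be shared.

The part that might not cancel is the unknown-functionality class, about 72% of our counts. Those reads can be ambiguous between related segments, and some may come from nonproductive or unrearranged transcripts. Shared errors of that kind could blur a real difference. But to hide a large one, they would have to dominate the counts or scramble most assignments. In spleen, productive transcripts greatly outweigh those other sources, and missing the junction mostly reflects where a fragment happened to fall. Ambiguity mainly exchanges close relatives. We can confirm this by comparing the productive reads alone.

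We should also size the resolution. A correlation of 0.95 partly reflects the common pattern of abundant and rare segments, so the one-point limit tells us more. Even so, a rare segment could double from 0.3% to 0.6% within it.

We could reasonably say that splenic heavy-chain V usage is broadly similar in males and females of this strain and age, with no observed mean difference above one percentage point. Per-segment intervals across mice will show how tightly that holds. The statement concerns transcript usage, which gives extra weight to plasma cells, and leaves room for small differences in rare segments.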